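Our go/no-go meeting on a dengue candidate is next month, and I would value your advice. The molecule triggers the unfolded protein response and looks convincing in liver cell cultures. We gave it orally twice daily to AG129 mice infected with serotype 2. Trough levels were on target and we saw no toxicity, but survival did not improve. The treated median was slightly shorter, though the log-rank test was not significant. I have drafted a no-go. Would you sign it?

I would want one experiment first. Your mice cannot respond to type I or II interferon, and a drug that stresses the ER may still need those signals to suppress dengue.

1. Derive bone marrow macrophages from AG129 and wild-type mice, and compare a nontoxic dose with vehicle under identical infection conditions. This comparison matters most.
2. Measure viral RNA and titer, checking that the wild-type cultures replicate enough virus to reveal inhibition.
3. Take log10(vehicle titer / treated titer) per genotype and test for an interaction between genotype and treatment.
4. Sign the no-go if the drug works in both. If it works in neither, suspect an effect peculiar to your liver cultures. If it works only in wild-type cells, report "unresolved in vivo."
5. In that last case, try receptor blockade, because the strains also differ in background and the evidence for interferon dependence is slim. Then test primary human cells, as ordinary mice clear dengue too quickly.

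Leave any claim of harm out of your draft. A nonsignificant shift in median survival does not support one.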